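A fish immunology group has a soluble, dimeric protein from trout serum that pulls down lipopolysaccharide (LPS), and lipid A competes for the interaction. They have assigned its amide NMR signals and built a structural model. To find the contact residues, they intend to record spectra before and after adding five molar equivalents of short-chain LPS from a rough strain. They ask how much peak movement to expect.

The five equivalents count LPS put into the tube, whereas the protein responds only to LPS it can reach.

In fast exchange, a peak lies at the population-weighted average of its free and bound positions. The bound fraction is [L]/(Kd + [L]), so Δδ = Δδmax × [L]/(Kd + [L]), where [L] is free, accessible ligand. Poorly soluble rough LPS can leave [L] far below Kd, making Δδ almost zero despite a real site. Detergent may not help.

**It follows that dispersal should decide the ligand.** Begin with smooth LPS cleared of protein, nucleic acid and capsular polysaccharide. It carries lipid A together with a hydrophilic O-antigen that helps it disperse.

Smooth LPS still aggregates, however, and protein attached to a large particle tumbles slowly and loses signal. Hence start near 0.1 mg/mL in matched buffer without detergent, and divide intensities by their starting values before each increase. Whole domains can fade at 0.2–0.5 mg/mL, which locates no site, and reducing the dose may not yield shifts. Because a dimer already tumbles slowly, consider deuteration, TROSY and methyl labels.

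If signals persist, raise the dose to roughly 0.8 mg/mL, or towards 2 mg/mL if needed. Variable chain lengths call for mass units. Since [L] remains unknown, total LPS cannot supply a Kd, and saturation should not be expected.

Partial occupancy implies small movements, perhaps hundredths of a ppm. Combine them as √(ΔδH² + (0.14ΔδN)²), select those beyond twice their standard deviation, and record disappearances separately.

A real site should bring the affected amides and methyls together, possibly across the dimer interface, although it will not define a pose. Where feasible, observe carbon-13-labelled LPS with unlabelled protein. A new upfield acyl methyl signal alongside unaltered O-antigen signals supports contact through lipid A.

The equation is general, but the ligand preference rests on one bacterial transport system, so treat the first trout titration as a pilot.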